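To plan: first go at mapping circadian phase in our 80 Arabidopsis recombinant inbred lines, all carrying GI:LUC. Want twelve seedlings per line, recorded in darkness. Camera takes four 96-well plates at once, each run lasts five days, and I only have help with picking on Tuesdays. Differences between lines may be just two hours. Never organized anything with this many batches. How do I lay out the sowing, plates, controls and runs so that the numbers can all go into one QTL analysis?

I'll make every plate a complete replicate, with one seedling from each of the 80 lines plus 16 controls. Four plates per run over three weekly runs gives twelve seedlings per line, and losing a plate costs each line only one. The controls will be eight of each reporter-carrying parent, or two well-stocked reference lines. Each plate gets its own randomized map, and I'll book a fourth week for failures.

For each batch, I'll sterilize and sow about 15 seeds per line on Friday, on MS with 3% sucrose to sustain rhythms in darkness. They stay at 4 °C until Tuesday, then get seven days at 22 °C in 12 h light and 12 h dark. The following Tuesday we pick onto 200 µl of agar per well in opaque plates, add 15 µl of 5 mM luciferin and seal with pricked film. Imaging runs every 30 minutes from that same dusk to Sunday, leaving two days of slack.

Filled plates shouldn't queue for the camera. The first few extra light/dark cycles in the wells can weaken rhythms and delay phase by roughly an hour each, so unequal waits could rival the line differences. If a run slips, I'll use the next week's sowing.

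Picking 384 seedlings will take much of the day, so we'll do one line at a time across all four plates, in a new order each week, using printed maps and marking one corner for the camera. Setting cabinet dusk to late afternoon makes punctual loading easier. All times must count from the last lights-on, since an hour's bookkeeping error is half my expected effect. A pilot plate of controls beforehand will settle exposure and check for light leaks.

My main trait will be the time of the second peak in darkness, because fresh luciferin can distort the first and later peaks increasingly reflect period, which I'll map separately. I'll record failed fits per line, fit line as a fixed effect, with run and plate within run as random effects, then map the adjusted means using 1,000 permutations for the threshold. If seedling SD is around 1.5 h, each mean has a standard error near 0.45 h, enough for two-hour differences. Eighty lines will mainly reveal large QTL, so if time runs short I'll cut seedlings before lines.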